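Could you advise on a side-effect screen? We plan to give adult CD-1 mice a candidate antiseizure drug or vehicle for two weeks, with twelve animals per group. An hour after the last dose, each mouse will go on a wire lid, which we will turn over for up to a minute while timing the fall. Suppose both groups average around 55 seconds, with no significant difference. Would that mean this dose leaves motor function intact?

It would mean that dosed mice can stay on a lid for about a minute, which a mouse with a large motor deficit can sometimes do. The known example is genetic. Atp1a3 +/D801Y mice on C57BL/6NCrl do not differ significantly from wild types in cage-top time, yet fall much sooner from a thin rod. On the grid they move less and sometimes hook their hind paws and wrap their tails, which probably helps them stay up. For a drug in CD-1 mice, treat this as a risk to check, as follows.

1. Film the lid test with the paws and tail in view. Score movement, hind paw hooking and tail wrapping as well as time to fall.
2. Add a rod test if dosed mice hold on differently or most animals reach the cutoff, as your supposed averages suggest they would. Put the same mice through both tests at comparable times after dosing, balancing the order and allowing rest between.
3. Mount a metal rod, 3 mm in diameter and 36 inches long, between posts 24 inches above padding. Copy the whole arrangement, since it changes support, height and movement demands together.
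4. Give each mouse three trials of up to 60 seconds. Record time to fall, hindlimb lifting and travel along the rod.
5. Count reaching a post as success, so that a quick escape does not become a short hang in your data.

If dosed mice fall sooner than controls from the rod alone, the lid time is missing a motor deficit. That deficit need not be weakness, because poor coordination or trunk control could also bring a mouse down. Follow it up with a grip meter, and run the lid test for several minutes to check whether the cutoff hides an endurance difference.

With lid times like those, run the rod before you report this dose as free of motor effects.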